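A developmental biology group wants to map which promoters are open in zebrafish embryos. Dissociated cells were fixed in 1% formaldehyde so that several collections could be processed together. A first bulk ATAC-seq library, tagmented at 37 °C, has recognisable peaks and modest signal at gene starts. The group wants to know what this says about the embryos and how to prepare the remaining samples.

A hasty reading would blame the modest signal on weakly open promoters, when reaction temperature may be responsible.

Each read marks a Tn5 insertion, so coverage reflects both chromatin and reaction conditions. Let P be peak aggregate coverage near transcription start sites and B the coverage 2 kb away. Enrichment is E = P/B. Deeper sequencing multiplies both equally, so raising E requires changing where insertions land.

Temperature does that. Heating to 55 °C lowers E in native nuclei but raises it by about half in fixed ones. Crosslinks might protect the chromatin, though this is untested. For fixed promoters, it follows that you should tagment at 55 °C for 30 minutes.

Enhancers then lose a little coverage, and the mitochondrial fraction, m, grows. Since D reads yield D(1 − m) nuclear reads, obtaining N requires at least D = N/(1 − m).

Zebrafish may differ from human cells, so pilot both temperatures. Compare E, m and the fraction of nuclear reads in pooled peaks, which alone can hide the gain. Keep the chosen temperature throughout.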